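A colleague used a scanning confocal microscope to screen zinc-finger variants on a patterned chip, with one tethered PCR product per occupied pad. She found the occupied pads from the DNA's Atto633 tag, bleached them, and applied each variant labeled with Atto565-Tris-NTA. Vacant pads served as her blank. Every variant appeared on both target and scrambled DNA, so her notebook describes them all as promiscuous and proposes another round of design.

**Review**

Redesign is premature. Occupied pads differ from vacant ones in carrying both DNA and dye residue, which bleaching does not remove. Reported sticking between Atto633 and Atto565-Tris-NTA could imitate promiscuity under any microscope.

She should rebuild the templates with a unique restriction site beside the primer's fluorophore. After the locating scan, she should digest, rinse away the released ends, and rescan, then apply protein and evaluate only pads that went dark.

Whether sticking occurs on this chip is unknown. Comparing clipped and unclipped scrambled DNA, with labeled protein and with label only, will test it.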